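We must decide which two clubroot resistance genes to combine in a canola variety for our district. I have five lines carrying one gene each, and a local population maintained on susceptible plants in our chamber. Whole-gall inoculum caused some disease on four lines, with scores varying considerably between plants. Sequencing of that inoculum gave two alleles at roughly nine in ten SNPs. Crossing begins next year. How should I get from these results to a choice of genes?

First separate the population into isolates. Your scores could reflect one race that overcomes four genes or several races that each overcome fewer, and those possibilities call for different crosses.

Found each isolate on one infected host cell. Single spores fail most of the time, while a cell's thousands of spores establish in most pots. The result is usually nearly pure, probably because one genotype dominates each cell.

1. Grow the population on susceptible canola for about five weeks at 20°C. Harvest when sections show dense, mature spores but no decay, and save tissue for parental DNA.
2. Shake chopped fresh galls gently in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature.
3. Under an inverted microscope, pick several sharply outlined, spore-filled cells per gall. They will retain their original shape. Reject any with leaks or internal boundaries.
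4. Pass each through fresh water drops until you see no free spores.
5. Vortex each gently with small beads in 100 µL of water for about 12 minutes. Apply this to three six-day-old susceptible seedlings in one pot, and harvest after five weeks.
6. Screen every isolate with SNP markers that are mixed in the parent. Then sequence purified parent and isolate spores to at least 40×, using identical filters of depth at least 10 and minor-allele frequency at least 5%.
7. Divide mixed SNPs by all called SNPs. Accept about 1% or less, and re-isolate otherwise. Do not skip this check, because the method rests on one laboratory's work with Canadian strains.
8. Score each accepted isolate on all five lines and a susceptible control. Favour a gene pair for which every isolate is stopped by at least one gene.

Finally, challenge the combined line with the original population, since your isolates may have missed rare races.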